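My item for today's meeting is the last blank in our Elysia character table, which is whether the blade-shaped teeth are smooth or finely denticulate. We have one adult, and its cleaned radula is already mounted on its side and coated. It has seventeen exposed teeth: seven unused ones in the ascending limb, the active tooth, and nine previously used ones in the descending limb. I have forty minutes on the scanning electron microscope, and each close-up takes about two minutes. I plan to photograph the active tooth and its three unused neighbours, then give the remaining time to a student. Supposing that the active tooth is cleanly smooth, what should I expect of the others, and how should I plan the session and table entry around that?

A smooth active tooth could simply be worn, but your three unused neighbours would test that, and the side mount should show the cutting edge in profile. Coating could obscure very fine relief, although a normal thin coat is unlikely to erase denticles. So four smooth teeth would persuade me that the animal was making smooth teeth at that stage.

Whether they speak for all seventeen is less clear. Sampling a few fresh teeth works in snails that continually shed and replace their rows, where the teeth are near replicates and the old ones mostly add damage. From what I know of sacoglossans, however, Elysia keeps its used teeth, and its single file records growth. The descending limb was made earlier, by a smaller animal that may have been feeding differently, and tooth form in this group can vary with age and diet. Your four teeth are consecutive, so they sample only one short stretch of that history.

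Could the older teeth be too worn to tell you anything? I doubt it, since each serves a limited turn piercing algal cells and is then retired. Wear is also unlikely to create regularly spaced denticles, so finding them on an old tooth would be informative even beside smooth new ones.

I would therefore expect the unused teeth to be smooth, with fair confidence, but would not extend that to the nine used ones. They may well match, yet there is a real risk that the oldest are denticulate, which would make an unqualified entry misleading.

Keep the session and photograph all seventeen in recorded positions, which takes about thirty-four minutes. Take the active tooth and its unused neighbours first, then work back from the oldest exposed tooth, so that an overrun costs little. If all agree, enter "smooth, seventeen exposed teeth, one adult". If they differ, enter both states with their positions as variation within one radula. For today's meeting, leave the cell pending and offer the student another slot.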